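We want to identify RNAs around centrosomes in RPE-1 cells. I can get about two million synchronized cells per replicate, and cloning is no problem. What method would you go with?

I'd use APEX-seq with biotin-aniline, which labels RNA much better than biotin-phenol. Its one-minute pulse suits synchronized cells, and you avoid purifying centrosomes. Two million cells is marginal for such a small compartment, though, so pilot it on that many asynchronous cells first.

1. Make a stable, inducible line expressing APEX2 fused to the PACT domain, plus a cytosolic APEX2-NES line at a similar level. Keep expression low, since excess fusion labels the cytoplasm. Check your selection marker, because hTERT RPE-1 cells commonly resist hygromycin and puromycin.
2. Confirm that the fusion and its biotin-phenol labeling both concentrate around gamma-tubulin at your chosen cell cycle stage.
3. Give 5 mM biotin-aniline for 30 minutes, then 1 mM peroxide for one minute. The customary 0.5 mM probe limits RNA yield, but don't raise biotin-phenol this way, as it labels more off-target RNA. Quench with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Mitotic cells detach easily, so spin down the washes too.
4. Extract and DNase-treat the RNA, save 5% as input, and capture the rest on about 10 µL of magnetic streptavidin beads.
5. Test PCNT and NIN against GAPDH by RT-qPCR. Localization depends on stage, with PCNT strongest in early mitosis and NIN useful in interphase. The best probe dose in RPE-1 is uncertain, so include 0.5 mM in the pilot and keep 5 mM if recovery rises while enrichment holds.
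6. Make libraries with a random-primed, picogram-input kit with ribosomal cDNA removal. Sequence three or four replicates at about 30 million reads, include no-peroxide controls, and call hits against the identically synchronized and labeled cytosolic line.

If yield is too low, pool two or three harvests per replicate. If you want the wider neighborhood, a PCM1 fusion covers centriolar satellites, at some cost in specificity. If tagging disturbs the centrosome, antibody-directed peroxidase labeling in fixed cells avoids the fusion but takes more optimization. For a few dozen candidates, I'd go straight to single-molecule FISH, which you'll want for validation anyway.

Include a brief puromycin treatment when validating, since many centrosomal mRNAs localize through their nascent protein. Harringtonine is a useful substitute in resistant cells.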